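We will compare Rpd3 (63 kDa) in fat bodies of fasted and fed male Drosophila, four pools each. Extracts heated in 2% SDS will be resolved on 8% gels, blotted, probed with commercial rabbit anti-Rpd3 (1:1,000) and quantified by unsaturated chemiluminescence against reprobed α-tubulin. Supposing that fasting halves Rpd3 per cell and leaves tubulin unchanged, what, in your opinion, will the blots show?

The blots should show a band near 63 kDa that is about half as intense in fasted samples as in fed ones, once normalised to α-tubulin. Tubulin, at roughly 50 to 55 kDa, should be even across lanes loaded with equal cell equivalents.

Heating in 2% SDS extracts nuclear as well as cytoplasmic protein, so recovery of Rpd3 should be similar in both conditions. An 8% gel separates it adequately from tubulin, and unsaturated detection should keep the signal approximately proportional to amount. Individual pools will scatter, but four per group should usually reveal a twofold difference.

A rabbit antibody may also pick up unrelated proteins. To hide the decrease, however, one would have to migrate almost exactly with Rpd3 and contribute a substantial share of its signal, and nothing here suggests that. Bands elsewhere in the lane do not enter the measurement. Quantify the band at the expected size with local background subtraction, and expect a fasted-to-fed ratio of about 0.5.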